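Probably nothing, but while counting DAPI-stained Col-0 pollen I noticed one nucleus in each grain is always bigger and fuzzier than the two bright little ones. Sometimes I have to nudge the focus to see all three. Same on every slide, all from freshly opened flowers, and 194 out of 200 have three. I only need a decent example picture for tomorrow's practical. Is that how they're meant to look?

Yes, that's exactly how mature Arabidopsis pollen should look. The big, fuzzy one is the vegetative nucleus, whose loosely packed chromatin stains diffusely, and the two small, bright ones are the condensed sperm nuclei. They sit at different depths in a grain about 20 µm across, so refocusing is expected. Your 97% with three nuclei is normal too, and the remaining few may simply have one nucleus hidden behind another.

For the picture:

1. Dab a freshly opened flower into a small drop of your usual DAPI solution, add a coverslip and leave it for about ten minutes in the dark. Wick off any excess so the grains stop drifting.
2. At 40x, look for an isolated grain with all three nuclei in the same plane.
3. Set the exposure so the vegetative nucleus is visible without the sperm nuclei merging into one glare.
4. If no grain cooperates, take a short stack at about 1 µm steps and make a maximum intensity projection in Fiji.
5. Add a 10 µm scale bar and label the nuclei. A brightfield shot of the same grain helps show its outline.

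Tell the students to focus up and down as they count tomorrow, or many of them will report only two nuclei.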